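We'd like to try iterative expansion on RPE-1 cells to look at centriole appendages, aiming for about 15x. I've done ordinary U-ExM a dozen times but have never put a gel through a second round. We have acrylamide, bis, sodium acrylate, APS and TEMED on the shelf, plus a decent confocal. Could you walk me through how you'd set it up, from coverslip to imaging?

I'd follow iU-ExM, which means buying the cleavable crosslinker DHEBA. Allow about four days.

Anchor coverslips in 1.4% formaldehyde and 2% acrylamide for three hours at 37 °C. Cast in 19% acrylate, 10% acrylamide and 0.1% DHEBA with 0.25% each of APS and TEMED, for 15 minutes on ice and 45 at 37 °C. Denature for 90 minutes at 85 °C in SDS buffer at pH 6.8, since your usual conditions damage DHEBA. Stain as usual, including tubulin, then expand and check the centrioles.

Soak a 1 cm piece on ice in three changes of 10% acrylamide and 0.05% DHEBA, with about 0.05% of each initiator. Polymerize between coverslips for an hour at 37 °C, ideally under nitrogen. Repeat the anchoring to retain the antibodies, wash, then soak and cast the same way in 19% acrylate, 10% acrylamide and 0.1% bis.

Cleave in 200 mM NaOH for an hour, wash in PBS until neutral, and expand in water overnight. Mount cell side down on poly-lysine and use a water objective, calibrating against centriole width in your U-ExM.

Avoid Alexa 647, which survives polymerization poorly, and serum-starve for 24 to 48 hours if you want cilia marking mother centrioles. If you can't get DHEBA, single-round TREx gives about 10x with your existing monomers. Two uncleaved rounds with less bis can also approach 15x, but need tuning. There, test whether quenching the first and neutral gels improves expansion (0.2% each of APS and TEMED in water, 2.5 hours at 37 °C, then wash well). It consumes leftover vinyl groups that can bond successive gels together.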